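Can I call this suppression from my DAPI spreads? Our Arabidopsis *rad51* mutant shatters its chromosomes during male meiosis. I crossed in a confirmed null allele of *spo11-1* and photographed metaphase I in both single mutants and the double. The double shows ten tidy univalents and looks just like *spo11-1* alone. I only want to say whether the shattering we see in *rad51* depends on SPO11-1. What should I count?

Most people would count fragmented cells in the existing images, and that works here. Tidy univalents can mislead when breaks form and stay unrepaired, probably because cohesion holds the pieces together until sisters part at anaphase II. Your *spo11-1* null prevents programmed breaks, so there are none to conceal. For each plant, divide fragmented cells by cells scored, then compare the double with both singles. If it matches *spo11-1*, report that the shattering depends on SPO11-1. Describe this as prevention of breakage, since it says nothing about restored repair.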